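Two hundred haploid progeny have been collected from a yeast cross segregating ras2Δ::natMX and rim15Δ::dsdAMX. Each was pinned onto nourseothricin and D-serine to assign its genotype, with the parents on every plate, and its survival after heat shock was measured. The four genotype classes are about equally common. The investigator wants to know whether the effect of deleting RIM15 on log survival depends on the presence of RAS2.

Start with how a genotype enters the table. Someone sees growth and infers a cassette. On D-serine, growth also depends on uptake and nitrogen source, so a noncarrier might grow or a carrier might struggle. These calls can fail much more often than antibiotic calls, although the evidence is limited and the cause uncertain.

Suppose calls flip at random with probability e. With balanced alleles, each RIM15 group's mean moves toward the other by e times their true difference d. The observed difference is d − 2ed. The interaction is the difference between two such differences, so it too is multiplied by 1 − 2e. One wrong call in eight would erase a quarter of it. Errors tied to fitness can also create a false interaction.

Next, consider what could expose them. With false-positive rate a and false-negative rate b, the apparent carrier frequency is 0.5 + (a − b)/2. Equal rates cancel, and sampling alone allows 43–57% among 200 progeny. Repinning repeats systematic errors, and the parents test just two backgrounds. An independent reading of each strain's locus is needed, which leads to these steps.

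1. Most importantly, run RIM15 colony PCR on every phenotyped stock. Use flanking, cassette and native-gene primers that give distinct sizes for the two alleles, with parental and no-template controls.
2. Rerun reactions without bands. Where both bands appear, restreak and check ploidy.
3. Check RAS2 in about 30 strains covering all classes, and in everyone if errors are confirmed. Zero errors in n strains gives a 95% upper bound of roughly 3/n.
4. Use any expression or sequencing data to confirm that deleted genes give only background signal.
5. Compare plate and molecular calls by direction, plate and background, and retest mismatches from single colonies.
6. Store plate, molecular and final calls separately. Leave unresolved calls missing, recheck segregation, and fit the interaction.

Plates alone become reasonable once they have matched PCR across these genotypes on this medium.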